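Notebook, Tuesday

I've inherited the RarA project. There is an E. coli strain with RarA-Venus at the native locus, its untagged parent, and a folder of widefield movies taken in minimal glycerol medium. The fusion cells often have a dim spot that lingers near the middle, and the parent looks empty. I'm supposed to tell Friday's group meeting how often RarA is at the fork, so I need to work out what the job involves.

The empty parent only tells me that autofluorescence and noise are low. What would Venus do by itself? It can give lingering, centrally placed spots in roughly 30% of cells, so I can't promise a binding figure by Friday. The evidence from different labs is mixed, which means I have to check on our microscope.

My first job is to delete the rarA coding sequence from the fusion, keep its expression signals, and compare brightness and growth. I'll score stable spots separately from transient ones on independent days. With f as the fusion's fraction of positive cells and b as the Venus-only fraction, (f − b)/(1 − b) roughly gives the specific fraction, assuming independence. A gap of a few points won't persuade me.

I also need washed stationary-phase cells in salts, confirmed not to be growing. Growing RarA-Venus must beat both controls before I call it replication-associated.

Finally, tagged DnaX and HolA will show whether I can see about three copies, or just one. If RarA matches free Venus, I'll report no binding detected at that limit, leaving smaller numbers and brief or rare visits open.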